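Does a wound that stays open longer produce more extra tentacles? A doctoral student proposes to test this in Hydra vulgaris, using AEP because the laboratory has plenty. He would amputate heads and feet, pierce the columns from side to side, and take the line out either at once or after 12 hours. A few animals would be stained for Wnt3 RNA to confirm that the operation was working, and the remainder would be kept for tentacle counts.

The comparison is sensible, but it needs a different strain. AEP fails to form ectopic oral structures even after amputation of both ends and the full 12 hours on the line. He could easily read that failure as evidence that wound duration is irrelevant.

The staining would encourage the mistake. Impalement raises Wnt gene expression in AEP, as it does in Basel and 105, which do make the structures. His check could pass while the experiment produced nothing to score.

Either responsive strain suits the 12-hour assay, and any other candidate should first be run beside Basel. For this question Basel itself is the best choice, since it is known to respond to a brief puncture too, with fewer tentacles.

He should insert 0.3 mm fishing line through the mid-column directly after amputation, withdraw it at the assigned time, and drop animals that heal around it. I recommend approving the plan with Basel in place of AEP and with ectopic tentacles on day four as the measure of success.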